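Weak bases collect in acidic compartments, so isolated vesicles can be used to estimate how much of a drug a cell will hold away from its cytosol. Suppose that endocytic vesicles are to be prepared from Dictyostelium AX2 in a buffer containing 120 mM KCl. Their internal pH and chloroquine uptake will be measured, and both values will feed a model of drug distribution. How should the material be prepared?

Change the isolation buffer first. Above roughly 25 mM monovalent ions, these vesicles clump and lose acidity, so the model would underestimate drug trapping. Isolate them rapidly at 4 °C in low-salt 20 mM HEPES/Tris, pH 7.3, with 210 mM sucrose, which yields mildly acidic vesicles. Do not rely on ATP to repair a loss afterward. Because laboratories report differing results, divide your cells between the two buffers and compare clumping and vesicle pH. Keep the KCl buffer only if its vesicles are equally dispersed and acidic.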